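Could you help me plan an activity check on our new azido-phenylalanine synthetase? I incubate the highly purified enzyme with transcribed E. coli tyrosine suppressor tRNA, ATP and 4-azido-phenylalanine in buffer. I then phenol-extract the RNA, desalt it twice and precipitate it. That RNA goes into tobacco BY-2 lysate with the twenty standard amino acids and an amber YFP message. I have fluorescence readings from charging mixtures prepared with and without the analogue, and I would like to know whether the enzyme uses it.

Your comparison is the right one. Analogue dependence can mislead when free azido-phenylalanine and suppressor tRNA sit together in BY-2 lysate, because plant enzymes appear able to join them. You charge the tRNA in buffer and remove the free analogue before translation. The plant synthetases therefore have no supply of it, and you can proceed normally.

1. Prepare paired charging reactions from one master mix, adding analogue to one and its solvent to the other. Make a few independent pairs so that your repeats include variation in charging and cleanup.

2. Purify both members identically. Keep the RNA cold and mildly acidic, since the bond holding the amino acid hydrolyzes readily at higher pH.

3. Dissolve the pellets just before use, measure their concentrations and add equal amounts to aliquots of the same lysate. Unequal recovery could otherwise look like a difference in charging.

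4. On the same plate, translate YFP without an amber codon and run a blank containing no message. Read all wells at the same time and detector setting.

5. Subtract the blank. For each pair, subtract the signal of RNA prepared without analogue from that of RNA prepared with it, then divide by the ordinary YFP signal. The analogue-free member accounts for readthrough with natural amino acids.

6. If the difference is consistently positive, conclude that your preparation charges the tRNA with the analogue. Modest yields are unsurprising, because each tRNA can deliver its analogue only once. If there is no difference, check RNA integrity and loss of charge during handling before discarding the enzyme.

7. If you also need to confirm the azide in the product, label it with an alkyne dye or use mass spectrometry.

Report the outcome as evidence of activity. A catalytic rate would require a time course of the charging reaction itself.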